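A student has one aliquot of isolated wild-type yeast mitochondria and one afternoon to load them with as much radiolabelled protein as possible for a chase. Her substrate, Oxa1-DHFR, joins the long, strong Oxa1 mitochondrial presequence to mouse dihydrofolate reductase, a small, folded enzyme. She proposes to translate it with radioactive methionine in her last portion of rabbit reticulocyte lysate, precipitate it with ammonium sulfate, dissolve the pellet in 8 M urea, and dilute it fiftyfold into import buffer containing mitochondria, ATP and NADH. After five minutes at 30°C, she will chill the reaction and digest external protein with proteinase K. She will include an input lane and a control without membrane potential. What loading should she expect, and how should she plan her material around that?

Urea is attractive because a precursor that is already unfolded often imports much faster. That only helps, though, if unfolding is the slow step. A short presequence leaves folded DHFR waiting at the surface, whereas a long one can span both membranes and engage matrix Hsp70, which then promotes unfolding. With the long, strong Oxa1 presequence and no stabilizing ligand such as methotrexate, there may be little delay for urea to remove.

Could it do harm instead? The final concentration is 160 mM, which mitochondria generally tolerate, so I would drop that worry. ATP and NADH are supplied, so energy should not be limiting. Folded DHFR can resist proteinase K and mimic import, but her control without membrane potential should reveal that.

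What remains is what the treatment does to the precursor and its partners. Reticulocyte lysate supplies chaperones and cochaperones that keep precursors soluble and deliver them to surface receptors. That is background knowledge about import, and I suspect, without being able to deduce it, that some of this presequence's strength comes from recruiting them. Precipitation and 8 M urea would dismantle those complexes and denature the helpers. On dilution, the DHFR may refold or aggregate while the presequence has lost its escort. She will also lose some label in the pellet, and the fiftyfold dilution restricts how much she can add. Her input lane and control would document poor loading only after everything was spent.

So I would expect no large boost, and probably less protected protein than untreated lysate would give. I am fairly confident about the missing boost and less sure about the size of the loss. She should budget for only a minority of the input entering in five minutes.

She should skip the precipitation and urea and add the translation directly to energized mitochondria. A small initial time course, using about a tenth of each material and sampled at five, ten and twenty minutes, will show when loading levels off. The rest can then be loaded for that long and chased.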